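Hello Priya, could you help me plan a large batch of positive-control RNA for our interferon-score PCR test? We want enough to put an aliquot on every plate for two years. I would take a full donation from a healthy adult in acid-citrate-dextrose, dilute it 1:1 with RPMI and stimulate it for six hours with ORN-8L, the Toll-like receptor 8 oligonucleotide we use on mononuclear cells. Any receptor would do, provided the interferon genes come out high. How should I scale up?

Change the stimulus before scaling up. ORN-8L gives an interferon signature in isolated mononuclear cells, but in healthy blood treated as you describe it gives mainly inflammatory transcripts without that signature. Your positive control could read negative on every plate.

Use R837 or R848, both of which induce interferon genes in this assay. R848 also causes inflammation. Experience with the oligonucleotide differs among labs, so if you want to keep it, first pilot it in blood and matched mononuclear cells with medium and R848 controls. Since any receptor will do, make the batch with R837.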